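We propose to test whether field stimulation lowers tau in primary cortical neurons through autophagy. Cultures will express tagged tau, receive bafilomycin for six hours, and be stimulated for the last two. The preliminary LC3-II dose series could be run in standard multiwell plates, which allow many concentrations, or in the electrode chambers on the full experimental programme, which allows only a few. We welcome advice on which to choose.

The options differ in whether the inhibitor meets the experimental treatment before you rely on it. A dose established without that treatment tells you about resting cells, and can give false confidence if the treatment disturbs the block.

There is reason to suspect such a disturbance here. Stimulated SH-SY5Y cells can lose most of their accumulated LC3-II while still bathed in bafilomycin. The observation is unexplained, comes from one laboratory, and may not extend to your neurons. If it does, the plates would endorse a dose under which continued tau loss could be mistaken for evidence against autophagy.

I recommend the chambers, even with fewer concentrations. Use tau-expressing neurons, and pair each dose and vehicle with both sham and stimulation. Keep the drug present, and harvest as stimulation finishes, before markers have a chance to reaccumulate. Look for a tolerated dose that raises normalized LC3-II over vehicle about as much with stimulation as with sham. If none does, report the block as unverified, and make no claim that tau clearance bypasses autophagy.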